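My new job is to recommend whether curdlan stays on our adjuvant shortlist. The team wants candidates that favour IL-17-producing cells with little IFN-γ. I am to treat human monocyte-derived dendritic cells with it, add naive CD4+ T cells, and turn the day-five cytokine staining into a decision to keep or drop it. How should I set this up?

I must prime the dendritic cells for 48 h before the T cells go in. Then only around a fifth of IL-17+ cells make IFN-γ, whereas 3 h of priming leaves active TGF-β scarce and makes co-producers the majority. A same-day setup could get curdlan rejected because of my schedule. I will keep a 3 h control and see whether active TGF-β1 at 20 ng/ml reverses its co-production before counting that against the candidate. My recommendation will rest on the 48 h cultures, with that duration stated.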